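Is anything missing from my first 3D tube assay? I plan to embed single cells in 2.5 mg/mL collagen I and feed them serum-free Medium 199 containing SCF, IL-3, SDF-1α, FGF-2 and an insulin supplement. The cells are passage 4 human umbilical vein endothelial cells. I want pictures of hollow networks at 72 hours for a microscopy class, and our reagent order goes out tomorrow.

Your order is fine. That medium falls short with human dermal lymphatic endothelial cells, which tend to produce cords that seem to come apart. For them, you would include forskolin, IBMX, SB239063 and tubacin from the beginning. Umbilical vein cells, however, are blood endothelium, which is exactly what your five factors support. Let the collagen polymerize, add the medium you described, and fix on day three. Label with CD31 and collect confocal stacks, so your class can see the lumens from the side as well as the branching from above.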